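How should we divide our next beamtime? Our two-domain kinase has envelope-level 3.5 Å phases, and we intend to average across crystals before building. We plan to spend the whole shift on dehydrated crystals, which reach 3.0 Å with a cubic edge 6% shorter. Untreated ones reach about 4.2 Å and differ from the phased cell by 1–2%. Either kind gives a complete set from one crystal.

Best answer: Merging errors between crystals needn't concern you, as one crystal gives a complete set.

The catch is that all your effort goes into samples conditioned differently from the reference. If conditioning alters shape, repeats reproduce the mismatch, and no amount of precision makes the images superimpose.

Here dehydration may reposition the kinase domains beyond what one operator can handle, which is probably why such averaging can fail. You could come home with excellent amplitudes and no way to phase them.

Reserve time for untreated crystals at high multiplicity, say 20-fold, judging them by I/σ and Rpim even if Rmerge looks ugly. Average first with a set about 1–2% from the phased cell, using a mask around tentative helices and a near-identity starting operator. Collect a good dehydrated set too, but schedule its analysis second, as molecular replacement with each domain's improved density used separately.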